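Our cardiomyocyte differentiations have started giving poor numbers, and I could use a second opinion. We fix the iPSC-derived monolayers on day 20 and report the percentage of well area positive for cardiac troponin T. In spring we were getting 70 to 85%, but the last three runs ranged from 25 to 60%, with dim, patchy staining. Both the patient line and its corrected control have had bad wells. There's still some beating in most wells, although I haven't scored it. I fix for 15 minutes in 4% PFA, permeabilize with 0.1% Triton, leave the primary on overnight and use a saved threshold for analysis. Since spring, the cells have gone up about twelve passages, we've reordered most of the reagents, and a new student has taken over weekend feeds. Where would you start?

My bet is poorer differentiation, but dim staining with a saved threshold can mimic that, so check it first. Film wells before fixing, then stain with DAPI included, alongside spare spring cells if available.

If troponin-poor patches are still or bare, suspect the new CHIR or B27 lots, then passage drift, then feed timing. Thaw an early vial, retitrate CHIR about 2 µM either side of your usual dose at matched confluence, and confirm the early B27 is insulin-free. Check that weekend changes happen on time, especially the switch to Wnt inhibitor. If only older cells fail, retire them.

If those patches beat well, titrate the new antibodies, use fresh PFA and reset the threshold against controls. Troponin T flow cytometry will settle it if the images remain ambiguous.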